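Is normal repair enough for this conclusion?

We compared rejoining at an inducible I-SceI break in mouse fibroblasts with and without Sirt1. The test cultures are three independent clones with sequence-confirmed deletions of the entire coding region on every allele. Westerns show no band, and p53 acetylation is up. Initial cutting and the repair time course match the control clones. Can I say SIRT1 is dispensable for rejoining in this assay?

Yes. Normal repair is ambiguous after a knockdown, because leftover protein can collect at one break even when the western looks convincing. That situation calls for measuring occupancy and a substrate mark at the site. Your clones have lost every copy of the coding region, so there is no residual SIRT1 to recruit, and looking for it at the break would not change the interpretation. Present the genotypes, cutting efficiencies and repair curves with their uncertainty, and conclude that SIRT1 is dispensable for rejoining this site in these cells.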